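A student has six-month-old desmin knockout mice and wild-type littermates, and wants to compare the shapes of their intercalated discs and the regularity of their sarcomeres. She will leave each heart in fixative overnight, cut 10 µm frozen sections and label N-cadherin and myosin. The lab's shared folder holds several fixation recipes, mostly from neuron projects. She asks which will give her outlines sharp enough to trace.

An antibody reports only the epitopes that fixation leaves accessible. Traceable contrast therefore depends on protein abundance multiplied by accessibility, relative to background.

Prolonged paraformaldehyde (PFA) crosslinking reduces accessibility. Glyoxal probably spares it through lighter crosslinking. Yet the acetic acid in neuronal glyoxal recipes costs cardiac N-cadherin most of its contrast, even below 1%. At 9% glyoxal/8% acid, fibers also shrink and striations vanish, which could be mistaken for a phenotype. The starting point is therefore 3% glyoxal in PBS, with neither acid nor ethanol.

Conservation of solute gives stock volume = final volume × 3 ÷ stock percentage. For 80 mL, she needs 6 mL of 40% stock and 74 mL PBS. She should record the pH, perfuse with PBS and then fixative, and immerse overnight at 4°C. Washing and successive nights in 15% and 30% sucrose precede sectioning. Before blocking, sections need an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20.

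Since evidence is modest, she should first compare peak-to-valley profiles against brief and overnight PFA in wild types.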